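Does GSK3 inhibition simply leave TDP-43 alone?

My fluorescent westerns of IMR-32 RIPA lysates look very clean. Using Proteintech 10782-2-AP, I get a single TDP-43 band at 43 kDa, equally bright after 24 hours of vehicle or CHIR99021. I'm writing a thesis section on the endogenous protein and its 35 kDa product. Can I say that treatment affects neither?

**Best answer:** You haven't measured the fragment yet. That polyclonal can overlook it at basal levels even though the immunogen overlaps it, and GSK3 inhibition can remove over half of it while full-length protein looks steady. Scanning longer may just add background.

Rerun with Abcam ab57105 (1:1,000, overnight, 4°C) and a fluorescent anti-mouse secondary. Once vehicle lanes show a fragment comfortably above background, compare treatments using fragment/loading control and fragment/full-length. Reports on these antibodies vary among labs, so check both on your own lysate.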